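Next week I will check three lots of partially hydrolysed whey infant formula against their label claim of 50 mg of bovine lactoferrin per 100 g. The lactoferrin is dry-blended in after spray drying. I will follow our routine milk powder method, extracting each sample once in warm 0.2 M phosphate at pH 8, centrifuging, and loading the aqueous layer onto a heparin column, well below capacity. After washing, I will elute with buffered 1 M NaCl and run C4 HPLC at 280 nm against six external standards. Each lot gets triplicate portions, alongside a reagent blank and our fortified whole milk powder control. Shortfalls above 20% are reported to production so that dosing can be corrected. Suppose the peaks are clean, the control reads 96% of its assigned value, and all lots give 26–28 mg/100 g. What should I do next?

A result of 27 mg/100 g is 54% of the claim, so either the lactoferrin is missing or my method is missing it. Uneven blending would scatter the results, whereas these lots agree closely. Dryer heat cannot be responsible, because the protein goes in afterwards. The column is well below capacity, and the 96% control makes faulty standards or poor elution unlikely.

But that control is whole milk powder. Would lactoferrin reach the aqueous layer equally well from this formula? It is positively charged at pH 8, and hydrolysed formula can contain peptide aggregates and fat droplets coated with anionic emulsifiers. Anything bound to those is discarded with the pellet or cream. The strong phosphate should weaken such binding, but I extract only once and have no measure of what remains. The whey was also treated with proteases. These are normally inactivated, but any surviving activity could cut the added lactoferrin once the powder sits in warm buffer.

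Either loss could leave a clean, small peak, and would repeat across lots of the same recipe just as a dosing error would. Results on this kind of formula are mixed, with some labs recovering lactoferrin well and others poorly. If the powder really contains 50 mg and I recover 54%, production would have to add about 93 mg to make my result match the label. My report would nearly double a correct dose.

A known addition to the formula itself can separate these explanations. It must go in before the warm buffer, since spiking the clarified extract would bypass the steps I doubt. Adding 50 mg/100 g should raise the reading to about 75 if the method works, but only to about 54 if poor recovery explains the shortfall.

I cannot yet tell which I will see, so I will hold the dosing report and run triplicate spiked and unspiked portions of each lot. If the spike is recovered about as well as the control, I will report the shortfall. If it is not, the method needs fixing for this formula before anyone changes the dose.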